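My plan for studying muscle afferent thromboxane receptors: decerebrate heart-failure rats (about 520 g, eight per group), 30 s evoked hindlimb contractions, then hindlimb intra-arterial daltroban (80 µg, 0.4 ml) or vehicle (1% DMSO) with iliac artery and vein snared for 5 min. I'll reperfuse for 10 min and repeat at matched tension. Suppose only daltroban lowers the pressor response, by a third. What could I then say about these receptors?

A fall with daltroban but not vehicle, at matched tension, argues against fatigue, DMSO or the period of occlusion as the cause. What remains is where the drug acted.

Daltroban will enter the circulation when the snares are released, so it could act on the spinal cord, brainstem or systemic vessels. The dose is about 0.15 mg/kg. The limb first receives a solution of roughly 0.6 mM and holds it for five minutes, whereas dispersal through roughly 100 ml of extracellular fluid would give about 2 µM at most, before protein binding and clearance. That is not necessarily inactive, but it is far below the local exposure, and a largely ionised carboxylic acid should enter the central nervous system poorly. Remote action would have to remove a substantial part of the reflex at that much lower exposure, making it the less likely explanation. Giving the same dose intravenously with the same timing would test it directly, and little effect is expected.

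Within the limb, thromboxane receptors also occur on platelets and vascular smooth muscle. Blocking them could improve perfusion and reduce the metabolic stimulus to the afferents. However, this would require considerable thromboxane-dependent restriction of flow during a brief contraction in a freely perfused limb. Reduced sensitisation of thin-fibre endings is the more direct explanation, although arterial injection cannot itself identify the cell type.

The result would support the conclusion that thromboxane receptors, most likely those on hindlimb muscle afferent endings, contribute to the exercise pressor reflex in these heart-failure rats. The intravenous control would secure the hindlimb location. One third is the reduction achieved at this dose and need not be the receptors' full share, given possible incomplete blockade and overlapping mediators. Saying that their contribution is increased by heart failure would require a sham-operated comparison.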